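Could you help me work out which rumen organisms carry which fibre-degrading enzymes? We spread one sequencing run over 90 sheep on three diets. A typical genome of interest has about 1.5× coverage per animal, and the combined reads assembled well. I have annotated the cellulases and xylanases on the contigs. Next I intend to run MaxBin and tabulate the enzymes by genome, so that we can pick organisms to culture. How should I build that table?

Your table depends on correct bins, because a misplaced contig credits its enzymes to the wrong organism. At 1.5×, per-animal coverage estimates are noisy, and coverage-based tools such as MaxBin can lose considerable accuracy. I would fit a multinomial mixture, as MetaGen does, which benefits from having many animals.

For contigs over 1 kb, count the reads x_ij on contig i from sheep j. Seed K clusters by hierarchical clustering, with cosine distance, of the fifth of contigs with the most reads. Each cluster has a weight π_k and proportions a_kj across sheep.

Compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space, then update π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing each and repeating until stable. Choose K to minimize −2 log L + 91K log N, for likelihood L and N contigs.

Assign contigs to their likeliest bins, screen those with single-copy genes, and only then tabulate enzymes. Close strains may remain merged.

Reports of this advantage are mixed, so compare both binners on a simulated rumen community before culturing anything.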